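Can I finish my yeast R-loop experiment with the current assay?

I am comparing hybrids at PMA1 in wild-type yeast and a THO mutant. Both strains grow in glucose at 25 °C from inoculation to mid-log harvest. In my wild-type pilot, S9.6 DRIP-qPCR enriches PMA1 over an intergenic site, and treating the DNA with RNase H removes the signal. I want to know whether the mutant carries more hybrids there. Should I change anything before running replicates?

Rejecting your pilot because the cells were unfixed would discard a sound measurement. That worry belongs to genes switched on within minutes, as in heat shock. Their hybrids can escape DRIP, probably through instability during extraction, even while a control elsewhere works. In that setting you would crosslink the cells and immunoprecipitate tagged RNase H1, which is known as R-ChIP.

Your cultures stay in the same medium at the same temperature, and PMA1 is transcribed constitutively. You also have RNase H-sensitive signal at the target itself, so hybrids there are surviving purification. Carry on with DRIP.

Harvest independent cultures of both strains at matched density, and extract and digest their DNA side by side. Split each preparation, treat one half with RNase H, save inputs and immunoprecipitate both halves with S9.6. Calculate percent input at PMA1 and the intergenic site, then compare strains across biological replicates. Consistently higher PMA1 recovery in the mutant, abolished by RNase H, would support hybrid accumulation.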